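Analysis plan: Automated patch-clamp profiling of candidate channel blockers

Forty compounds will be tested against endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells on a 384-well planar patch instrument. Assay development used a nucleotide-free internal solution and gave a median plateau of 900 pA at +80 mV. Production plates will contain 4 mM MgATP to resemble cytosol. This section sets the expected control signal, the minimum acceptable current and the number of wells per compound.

Expected signal. Control amplitude will be projected from the native inhibition curve, I = I0 / (1 + ([MgATP]/IC50)^1.8), with I0 = 900 pA and IC50 = 3.2 mM. At 4 mM this yields about 360 pA, and at 5 mM only about 30% of I0 would remain. Development amplitudes will not be carried forward, because the insensitivity described for overexpressed heteromers does not hold natively. Endogenous TRPM6 only doubles the IC50, from approximately 1.5 mM.

Verification. The curve rests on one cell type and may shift with free Mg2+. A pilot will therefore interleave runs at 0 and 4 mM MgATP with free Mg2+ matched, measuring outward current once fully developed, at around 400 seconds. A ratio well away from 0.4 will trigger a titration and a new fit. Outward rectification and suppression by high internal Mg2+ will establish identity.

Acceptance and replication. Current thresholds and well counts will derive from the 4 mM pilot wells. Thresholds based on 900 pA would reject healthy cells and understate the contribution of leak.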